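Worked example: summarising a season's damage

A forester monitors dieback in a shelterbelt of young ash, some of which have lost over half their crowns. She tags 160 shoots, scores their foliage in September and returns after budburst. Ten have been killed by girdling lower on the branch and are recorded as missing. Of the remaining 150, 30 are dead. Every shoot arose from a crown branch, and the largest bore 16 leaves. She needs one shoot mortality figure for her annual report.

Before pooling, check what kinds of shoot were tagged. Very vigorous shoots with more than 20 leaves, usually sprouts from the collar of a badly damaged tree, can suffer far less necrosis and death than ordinary shoots. Where present, they need their own summary because they can dilute the damage estimate. Here all the shoots came from the crown and none exceeded 16 leaves, so the ordinary proportion is appropriate. Divide deaths by scorable shoots to obtain 30/150, or 20%, and report the ten missing shoots alongside it.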